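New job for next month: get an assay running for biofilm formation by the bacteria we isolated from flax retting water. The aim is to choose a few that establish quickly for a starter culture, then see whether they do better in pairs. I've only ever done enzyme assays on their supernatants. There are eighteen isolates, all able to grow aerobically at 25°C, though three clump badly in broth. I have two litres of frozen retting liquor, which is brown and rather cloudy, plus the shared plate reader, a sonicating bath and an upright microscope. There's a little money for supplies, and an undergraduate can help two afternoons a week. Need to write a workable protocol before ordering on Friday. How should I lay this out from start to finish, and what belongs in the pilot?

I'd screen all eighteen by crystal violet in 96-well plates, then confirm the best on flax, since sticking to plastic may not predict retting.

1. Prepare the liquor. Thaw, pool, centrifuge and prefilter it, then filter at 0.2 µm and refreeze in aliquots.

2. Pilot in week one. Take six isolates, including a clumper, and compare full-strength liquor, half-strength liquor and tenth-strength TSB at 8, 24 and 48 hours, with one plate per time. Include a known biofilm former and blanks for each medium, since liquor may stain. Keep the earliest time that separates isolates with replicates within about 20%. If growth is poor, add 0.05% yeast extract.

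3. Standardize the assay. Use 150 µL at OD600 0.05 in quadruplicate, static at 25°C, with water in the edge wells, splitting across plates as needed. For clumpers, vortex, let large lumps settle and check the inoculum by plating. Read growth, rinse three times, stain with 175 µL of 0.1% crystal violet for 15 minutes, rinse and dry. Elute in 200 µL of 30% acetic acid and read at 590 nm.

4. Screen in week two, using three independent cultures. Dried, stained plates can wait for your student's afternoons.

5. Confirm the best five on sterile 1 cm straw pieces in week three. Rinse, sonicate, vortex and plate, having tried 1, 5 and 10 minutes of sonication in the pilot. Use your enzyme assays to favour high pectinase and low cellulase, which protects fibre strength. If liquor background swamps the stain, screen this way instead.

6. Test the top four in all six pairs in week four, mixed 1:1 at the same total inoculum as the singles. Look for pairs that beat their better member, then check fibre release in a small ret.

Order about 40 untreated flat-bottomed polystyrene plates, crystal violet, acetic acid, TSB, agar, Petri dishes, yeast extract, prefilters and bottle-top filters. Find unretted straw and a multichannel pipette now.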